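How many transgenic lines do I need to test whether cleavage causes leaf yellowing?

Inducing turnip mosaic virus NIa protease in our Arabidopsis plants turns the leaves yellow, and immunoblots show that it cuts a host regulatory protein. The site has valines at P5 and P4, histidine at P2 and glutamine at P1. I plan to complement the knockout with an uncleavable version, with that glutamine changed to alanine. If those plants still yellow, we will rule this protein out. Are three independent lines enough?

Before making any lines, reread your mutant site with the cut moved one residue upstream. The P5 valine becomes P4, histidine becomes P1, and your new alanine becomes P1′. NIa favors valine at P4 and a small P1′, and occasionally tolerates an unusual P1, so your protein may still be cut. Yellowing would then rule out nothing, however many lines you had. Change both P2 and P1 to alanine and recheck the neighboring registers. Evidence for this shifted cut is limited and indirect, so confirm that fragments are absent before interpreting phenotypes.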